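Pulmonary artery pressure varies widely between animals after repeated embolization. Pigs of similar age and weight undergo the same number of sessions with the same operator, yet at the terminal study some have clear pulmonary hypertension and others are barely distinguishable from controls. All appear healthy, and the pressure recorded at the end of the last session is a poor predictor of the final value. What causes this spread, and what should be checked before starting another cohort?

Most likely, the pigs retain different amounts of obstruction. Pressure rises little until roughly half the vascular bed is lost, so modest differences separate hypertensive animals from apparently normal ones. End-of-session pressure predicts poorly because it includes transient vasoconstriction and precedes clot lysis, vessel recruitment and lung growth. The fix is to embolize to a sustained target. Measure before each weekly session, continue until mean pressure is around 30 mmHg twice running, and confirm after four weeks without embolization. Clot dissolves and microspheres lodge peripherally, so if you use either, consider long silk, which lastingly plugs large arteries. Flush in 15 cm size 0 strands singly with saline, 15 to 30 per weekly session as pressure and output allow (left, right, left), sparing the right cranial lobe.

Next comes measurement. Anesthesia can hide hypertension by lowering cardiac output, while hypoxia and hypercapnia exaggerate it. Standardize drugs, ventilation and transducer height, and calculate resistance using wedge pressure (left ventricular end-diastolic if wedging is unreliable) and output indexed to body size.

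Pigs also differ in vascular remodeling and subclinical lung disease, so use one high-health herd and balance litters and sexes.

Before ordering more, compare your three highest and three lowest responders. Check outputs and blood gases first, since similar resistance or differing gases points to measurement conditions. Then review delivered dose, weight gain and angiograms, where more open segments in low responders would support insufficient obstruction. If those match, examine the histology.

Pilot the revised protocol in three or four pigs, since even silk may not remove the spread. If it persists, allow for nonresponders and randomize only after hypertension is confirmed.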